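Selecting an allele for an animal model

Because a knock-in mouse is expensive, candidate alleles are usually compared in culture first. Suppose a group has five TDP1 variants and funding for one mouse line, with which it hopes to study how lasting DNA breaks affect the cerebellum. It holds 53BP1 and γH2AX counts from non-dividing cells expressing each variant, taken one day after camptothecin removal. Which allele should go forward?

The choice depends on which allele leaves the most broken DNA, and these counts could eliminate that very candidate. Both markers can fade despite persistent breaks in some genotypes, making a severe allele look mild.

Before committing, perform neutral comets on all five, including the apparently recovered ones, with wild-type and empty-vector controls. Across at least three independent experiments, subtract vehicle from treated mean tail moment after 24 hours of recovery, and favor the largest excess. If the assays conflict at matched doses, check fragment counts by premature chromosome condensation before ordering mice.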